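A depletion assay is meant to measure drug metabolism by following how much drug disappears from an enzyme preparation. Greasy drugs can also disappear without being metabolised. That background differs between preparations, for reasons still unexplained, so a borrowed control can invent turnover or conceal it.

Sludge tests estimate a polymer's biodegradation from the fall in dissolved carbon. The fall can far exceed what the microbes' oxygen use supports, probably because fragments cling to solids. The mechanisms may differ, but both methods risk charging an entire balance to one of several processes.

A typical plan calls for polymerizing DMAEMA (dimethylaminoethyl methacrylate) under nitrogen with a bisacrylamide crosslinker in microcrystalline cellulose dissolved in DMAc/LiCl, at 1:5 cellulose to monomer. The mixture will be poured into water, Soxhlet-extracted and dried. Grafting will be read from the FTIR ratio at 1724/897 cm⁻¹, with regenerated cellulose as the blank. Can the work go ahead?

This plan counts what stays instead of what goes, but the bookkeeping is alike. Grafting is the process of interest, and the background is insoluble poly(DMAEMA) microgel trapped during precipitation. Plain cellulose, like the borrowed control, fails to reproduce it. Grafting could appear over ten times greater than it is. Leaving out the crosslinker would change the reaction, so remove the background physically. The particles measure about 30 µm and will spin down while the cellulose is still in solution.

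1. Dilute 10 mL of mixture to 50 mL with DMAc containing about 6.6 wt% LiCl, excluding water.
2. Centrifuge at about 1,450 × g for ten minutes.
3. Filter the supernatant at 10–16 µm. If particles persist, dilute further and spin longer.
4. Precipitate the filtrate in about 500 mL of water, wash for five days and vacuum-dry.
5. Report this fraction's ratio as a relative index, and the washed, dried pellet's mass separately.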